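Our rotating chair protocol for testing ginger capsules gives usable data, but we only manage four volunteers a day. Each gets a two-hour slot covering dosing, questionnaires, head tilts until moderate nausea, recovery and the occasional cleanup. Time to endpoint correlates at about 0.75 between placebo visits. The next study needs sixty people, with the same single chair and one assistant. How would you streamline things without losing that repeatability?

I'd overlap the appointments, since only the head tilts need the chair. Keep each person's two-hour visit, but start someone new every 60 minutes, with waiting and recovery in separate areas. That gives about seven a day, so sixty people attending twice would take roughly 18 testing days instead of 30.

Your assistant then becomes the constraint. Schedule dosing between spins, move consent paperwork and background questionnaires online, and prepack coded capsules. Even mild nausea can turn to vomiting too quickly for a prompt stop to prevent it, so budget for cleanups at your current rate and make the risk clear at consent. Lined bowls, wipeable covers and a spare cleanup kit will keep one episode from delaying everyone. Keep recovering volunteers in the assistant's view but away from new arrivals, because seeing or smelling sickness can prime nausea.

To protect repeatability, leave the dose-to-spin interval, chair speed, tilt pacing, endpoint wording and meal rules unchanged. Book each person at the same time of day, ideally a week apart to limit habituation. Leave ten minutes of slack per slot, because once someone has swallowed the capsule, their spin time is fixed.

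Pilot the timetable for two days and check that spins start within about five minutes of target. If they don't, or recovery backs up, use 75-minute spacing for about six a day. I wouldn't speed up the chair, as that saves only minutes and compresses the times you're trying to compare.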